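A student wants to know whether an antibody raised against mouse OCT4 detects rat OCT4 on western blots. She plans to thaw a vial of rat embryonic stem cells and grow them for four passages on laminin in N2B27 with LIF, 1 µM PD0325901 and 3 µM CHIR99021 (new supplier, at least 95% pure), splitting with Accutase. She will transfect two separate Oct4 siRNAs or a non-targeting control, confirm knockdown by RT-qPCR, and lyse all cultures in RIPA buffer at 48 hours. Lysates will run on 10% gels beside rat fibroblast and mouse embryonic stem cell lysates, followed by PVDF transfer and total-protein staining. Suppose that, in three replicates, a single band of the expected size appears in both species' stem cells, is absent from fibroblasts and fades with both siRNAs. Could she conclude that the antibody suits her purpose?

Whether the fading band identifies OCT4 depends partly on timing. An effective siRNA depletes its message within roughly a day, OCT4 protein turns over on a scale of hours, and stem cells dividing about every 12 to 20 hours dilute what remains. Forty-eight hours therefore allows a clear fall in protein, while two to four divisions are unlikely to exhaust the siRNA. Incomplete transfection would leave a residual band, consistent with the supposed result.

The medium deserves a closer look. Rat embryonic stem cells are sensitive to strong GSK3 inhibition, and 3 µM CHIR99021 can encourage some differentiation over four passages. At 95% purity, the new material could also contribute roughly 150 nM of impurities, assuming similar molecular weights, which is enough for a potent contaminant to act. However, either effect would chiefly threaten the supply of OCT4, and a visible band shows that enough remained. Control and knockdown cultures share the same medium, so its composition cannot readily explain a loss that follows two separate Oct4 sequences.

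Another possibility is that the antibody recognises a different stem cell protein that declines as knockdown triggers differentiation. That protein would have to migrate at about 45 kDa, be absent from fibroblasts and bind an antibody raised against mouse OCT4, while the very similar rat OCT4 went undetected. This requires too many coincidences to be persuasive. A shared off-target effect of both siRNAs is similarly unlikely. Unequal loading or transfer would show in the total-protein stain, and signal saturation would tend to hide a decrease. Poor nuclear extraction by RIPA would likewise weaken the band without creating this pattern.

Given the stated results, she could conclude with high confidence that the antibody detects rat OCT4 on western blots under these conditions. The remaining risk of a misidentified band is small, and her conclusion does not require uniformly undifferentiated cultures or equal sensitivity in the two species. She should go ahead as planned.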